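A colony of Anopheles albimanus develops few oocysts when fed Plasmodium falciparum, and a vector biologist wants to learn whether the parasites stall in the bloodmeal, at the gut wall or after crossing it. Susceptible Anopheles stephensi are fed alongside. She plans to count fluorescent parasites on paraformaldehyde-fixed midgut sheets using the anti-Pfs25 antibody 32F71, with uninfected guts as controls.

The count at each stage is the number of parasites present times the fraction detected, plus background. A low count therefore shows a biological block only if detection works. Uninfected guts contain no parasites and reveal only background. Because 32F71 apparently fails on paraformaldehyde-fixed ookinetes, her sheets could make both species look completely resistant. An altered epitope is the likely cause, though this is unproven. Each stage needs a preparation in which its parasites are visible.

1. Establish detection first. Split known infected Anopheles stephensi bloodmeals and compare unfixed staining with the intended fixation, including uninfected controls. Do not assume that brief fixation is safe.

2. To count bloodmeal stages, air-dry gut homogenate on coated slides, fix in ice-cold acetone for two minutes and stain. Binding survives, but position is lost.

3. To recover position, collect blood-filled guts at about 28–32 hours. Cut complete, oriented series of 2 µm sections, roughly 300–400 per gut, stain with Giemsa and examine at 400–1000×. Follow each parasite across sections so that it counts once. Score those yet to enter the epithelium, those inside it and oocysts separately, since reaching the wall does not mean invading it. Flat sheets would need a separately validated stain.

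4. To count successful crossings, stain intact, unfixed guts at 56–62 hours with FITC-32F71 in PBS. Omit detergent because Pfs25 is on the surface. Titrate the antibody, starting with 30 minutes at room temperature, a time borrowed from homogenate staining. Wash, mount in a known orientation and image promptly within containment, looking for round, green-rimmed bodies on the basal surface.

5. Keep some of each cohort for conventional oocyst counts on day 10. Plentiful oocysts after blank early preparations indicate failed detection, whereas lower late counts may reflect oocyst death.

The stage at which the two species diverge then points to the block.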